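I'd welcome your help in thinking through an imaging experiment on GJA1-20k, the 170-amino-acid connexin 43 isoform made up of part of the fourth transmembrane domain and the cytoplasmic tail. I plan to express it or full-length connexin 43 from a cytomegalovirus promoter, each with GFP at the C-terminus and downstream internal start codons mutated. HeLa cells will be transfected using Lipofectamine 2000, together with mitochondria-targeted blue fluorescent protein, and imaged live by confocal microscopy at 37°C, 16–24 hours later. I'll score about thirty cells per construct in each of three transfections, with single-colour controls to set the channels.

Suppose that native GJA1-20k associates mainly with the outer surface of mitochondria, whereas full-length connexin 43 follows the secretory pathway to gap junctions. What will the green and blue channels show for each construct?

The green signal reports every translated product that carries GFP, so the first question is whether each construct makes only the intended protein. Ordinary connexin 43 messenger RNA can produce shorter isoforms by internal initiation, all of which would retain a C-terminal tag. Mutating the downstream start codons largely removes that ambiguity. The substitutions would have to disrupt targeting to change the result, and there is no particular reason to expect that for GJA1-20k. The full-length construct does lose the trafficking help its own short isoform provides, which may reduce plaque formation and leave more protein inside the cell, but would not redirect it to mitochondria.

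The tag and strong promoter also deserve consideration. C-terminal GFP blocks the tail's interaction with ZO-1 and can alter plaque size, but tagged connexin 43 still traffics and assembles into junctions. GJA1-20k has its hydrophobic segment at the opposite end from GFP, and association with the outer mitochondrial surface requires no import of the tag. High expression may add cytosolic or reticular fluorescence and change mitochondrial shape, but is unlikely to hide the enrichment in moderately expressing cells.

With GJA1-20k, green should therefore follow the blue mitochondria, over some diffuse background, with little or no junctional plaque signal. The mitochondria may look shorter or more fragmented. Because confocal resolution is roughly 200–250 nm, the colours will mostly overlap, with green rims visible only around wider mitochondria, so these images alone will not establish which membrane surface is occupied.

With full-length connexin 43, green should appear in the perinuclear Golgi region, some endoplasmic reticulum and vesicles, and as lines or puncta where two expressing cells touch. HeLa cells have very little endogenous connexin, so isolated transfected cells will generally lack plaques. Blue will show a separate mitochondrial network, with only incidental overlap in the crowded perinuclear region.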